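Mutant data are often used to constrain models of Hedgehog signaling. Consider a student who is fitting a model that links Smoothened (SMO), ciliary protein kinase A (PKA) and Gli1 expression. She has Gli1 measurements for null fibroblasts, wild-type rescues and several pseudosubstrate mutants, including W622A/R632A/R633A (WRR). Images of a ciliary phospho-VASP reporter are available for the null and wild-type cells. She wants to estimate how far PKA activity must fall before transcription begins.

A hasty fit would assign the null reporter value to every mutant lacking Gli1 induction, producing a tidy threshold from an assumption. For WRR, that entry could be wrong by about the full null-to-rescue range, because this mutant suppresses the reporter without activating transcription.

Each genotype therefore needs two measured values. Image the mutants beside null and wild-type cells under identical agonist and forskolin treatment, with ciliary SMO matched among expressing lines. Calculate background-corrected phospho-VASP divided by background-corrected GFP, and plot replicate means against Gli1 from parallel cultures. Include A635S, a substitution intended to make the pseudosubstrate phosphorylatable. It impairs suppression, but its value must also be measured, since it may remain below the null.

If WRR and wild type share a low ratio but differ in Gli1, no single threshold on this reporter explains both. The model should allow for an inhibitory defect that the reporter misses, or for another step required for transcription. The reporter also reveals nothing about PKA outside cilia. Because findings differ among laboratories, verify the separation in the cells being modeled.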